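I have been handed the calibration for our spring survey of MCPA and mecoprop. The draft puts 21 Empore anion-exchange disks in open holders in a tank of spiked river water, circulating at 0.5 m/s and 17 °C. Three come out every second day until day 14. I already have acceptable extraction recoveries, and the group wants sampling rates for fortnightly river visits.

Will the disks last? In this current, bare ones can start losing integrity after about seven days, leaving my later samples barely processable. Cleanup cannot fix that. I'll keep bare disks for screening over one to four days, and calibrate with 0.2 µm polyethersulfone covers. The lifetime evidence is thin, so I'll expose spares too.

Even covered disks can reach half of equilibrium in six days. I'll fit each herbicide's mass to M(t) = M∞(1 − exp(−kt)) and schedule retrieval within ln(2)/k, unless later points barely change the uptake slope.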